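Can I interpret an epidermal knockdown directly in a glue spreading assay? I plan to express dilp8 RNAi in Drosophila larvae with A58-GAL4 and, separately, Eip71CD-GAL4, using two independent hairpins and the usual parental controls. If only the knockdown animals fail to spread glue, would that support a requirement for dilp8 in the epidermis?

Both of your drivers are epidermal lines that leave glue spreading intact on their own. The known trouble in this assay comes from drivers carrying R18A01, a fragment of Lgr3's own enhancer, which impair the behavior without any effector even though puparium shape looks normal. Your crosses contain no such construct, so there is no reason to change drivers. Keep your planned controls and compare the fractions that spread glue. If both hairpins cause failure with both drivers, take that as evidence that the behavior requires epidermal dilp8.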